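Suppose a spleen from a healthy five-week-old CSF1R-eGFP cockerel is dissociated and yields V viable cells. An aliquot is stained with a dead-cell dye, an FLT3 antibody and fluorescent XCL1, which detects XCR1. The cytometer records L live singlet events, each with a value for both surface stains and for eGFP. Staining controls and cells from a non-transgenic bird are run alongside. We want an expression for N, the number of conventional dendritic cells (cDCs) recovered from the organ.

Most people would first select eGFP-positive events, reasoning that cDCs express CSF1R. However, the receptor comes from the native gene and eGFP from a separate transgene that tracks it imperfectly. Only a fraction p of cDCs are detectably green, although the others have just as much surface receptor.

A representative aliquot contains C = L × N/V cDC events. An eGFP gate passes only pC of them, so the resulting estimate is (pC/L) × V = pN. With p near 0.8, about a fifth go missing, however many events we collect.

Dividing by 0.8 is unsafe, because that value has thin support and may change with age or line. We must instead obtain C without involving p.

We therefore plot FLT3 against XCR1 for all live singlets and count the FLT3-high XCR1-positive cluster. Its lower edge sets the FLT3 limit, and a fluorescence-minus-one control sets the XCR1 limit. This count is C, giving **N = (C/L) × V**.

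Afterwards, we can measure this bird's p by splitting C at the eGFP boundary set with non-transgenic cells. N includes both parts.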